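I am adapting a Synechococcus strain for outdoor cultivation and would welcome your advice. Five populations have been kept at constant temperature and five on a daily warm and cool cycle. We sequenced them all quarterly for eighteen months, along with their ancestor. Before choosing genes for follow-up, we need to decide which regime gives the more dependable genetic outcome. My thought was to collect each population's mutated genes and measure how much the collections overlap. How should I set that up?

Start by separating mutations that stayed from those that showed up once. After discarding ancestral, silent and low-frequency calls, record how many quarters each exact mutation appears in within its population. Then make a full gene collection and a persistent one, the latter drawn from mutations with at least two appearances. They need not have fixed.

With each version, calculate J = |A∩B| / |A∪B| for replicate pairs, average within regimes, and take the difference. Obtain P values by permuting the ten population labels.

You need both versions because short-lived variants and stray errors pad the union. A regime rich in them can look undependable although its lasting changes repeat just as well. An abundance cutoff misses brief surges, and deducting expected random overlap leaves the padding in place.

See whether the discarded genes track regime, read depth or batch. A gap that collapses when the lower-scoring regime sheds more genes points to dilution. Report both results and choose using the persistent one. Quarterly sampling can lose real adaptations, however, so check whether reinstating high-frequency newcomers from the last sample alters your choice.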